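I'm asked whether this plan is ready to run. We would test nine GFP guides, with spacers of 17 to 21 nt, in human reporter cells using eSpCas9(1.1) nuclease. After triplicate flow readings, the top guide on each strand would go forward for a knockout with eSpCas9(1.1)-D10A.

The qualifying test asks more than the final task does. Whenever that happens, some capable candidates fail on the surplus demand. BioID, which finds a protein's neighbours by tagging them with biotin, misses true neighbours that take the tag poorly, possibly for want of exposed lysines.

Here the surplus may be cutting by the RuvC domain, which D10A pairs don't use, though help from a strong partner could also matter. Either way, the screen can undersell guides and cost us the best pair.

So it needs changing, because weak nuclease guides, even long or short ones, can work well in nickase pairs. I'll keep all nine and test opposite-strand, PAM-out pairs within about 100 bp directly with eSpCas9(1.1)-D10A, in three independent replicates. I'll drop a guide only when every pair containing it clearly loses.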